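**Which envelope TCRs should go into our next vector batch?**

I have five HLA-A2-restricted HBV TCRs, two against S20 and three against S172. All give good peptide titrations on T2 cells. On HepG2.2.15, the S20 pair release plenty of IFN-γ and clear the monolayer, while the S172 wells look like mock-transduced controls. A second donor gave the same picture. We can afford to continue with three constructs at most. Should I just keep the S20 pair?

Keep the S172 receptors for now. HepG2.2.15 can leave an S172 TCR silent even though it recognizes S-transfected HLA-A2-positive HeLa and kills both infected HLA-A2-positive HepaRG and HepG2-SML, which makes more envelope. Your T2 assay skips processing, and your S20 wells vouch only for S20.

The main fix is to rescreen with more antigen and a second cell type.

1. Transiently transfect HeLa stably expressing HLA-A2 with full-length S, checking that its epitopes match your peptides. Plate HepG2-SML and HepG2.2.15 alongside. Your negatives are HBV-free HepG2 and the HLA-A2 HeLa without S.
2. Add TCR-positive effectors at 1:1 down to 1:50. Read IFN-γ and viability, at 72 hours for the hepatoma lines. You need both, because HepG2-SML can be killed with little IFN-γ.
3. For each line, ask whether any S172 TCR responds while sparing the matched negative. Only those lines count for S172. If there are none, push expression higher and try another background.
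4. Cut TCRs that fail on a line that counts, plus any that attack the negatives.
5. Choose the best within each epitope. If the CD8 peptide curves look alike, purified, transduced CD4 cells will show which work without the coreceptor. Go by function, since multimer brightness can fool you either way.
6. Take the winners onto infected, differentiated HepaRG with HLA-A2 introduced, because HeLa only shows that processing is possible. Leave out hydrocortisone once the T cells go in, and harvest at about two days, before the targets deteriorate. Assay IFN-γ, ALT, HBeAg and viral DNA. Report DNA per well, as dividing T cells skew per-cell figures.

This behavior is known from very few TCRs. Scarce envelope plus modest avidity is a plausible cause, but the HepG2 background may matter too. You can check by varying S expression in one background, then putting the same construct into both at comparable S and HLA-A2 levels. Presentation in patients' hepatocytes will remain unproven either way.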